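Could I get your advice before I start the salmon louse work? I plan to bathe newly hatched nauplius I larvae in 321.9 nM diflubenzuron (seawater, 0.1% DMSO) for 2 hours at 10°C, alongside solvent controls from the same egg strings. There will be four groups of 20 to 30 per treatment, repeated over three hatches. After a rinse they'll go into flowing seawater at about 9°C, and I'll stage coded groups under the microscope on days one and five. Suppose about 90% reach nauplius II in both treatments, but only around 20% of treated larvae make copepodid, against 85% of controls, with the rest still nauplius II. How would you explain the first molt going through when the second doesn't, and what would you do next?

The bath contains about 100 µg/L diflubenzuron, near its water solubility, so some may be lost to vessel walls or precipitate. That would lower the true dose but would not explain an effect confined to one molt. The fraction entering the larvae is lipophilic and can partition into yolk and tissues. Rinsing removes external drug, while this internal fraction can remain as the non-feeding larvae consume their reserves.

Diflubenzuron inhibits new chitin deposition and does not dissolve existing chitin. The first molt comes within roughly a day of hatching, so much of the nauplius II cuticle is probably already formed at exposure. The more elaborate copepodid cuticle is built afterwards, when retained drug or lasting damage can spoil it. Larvae could also drop out of the count through death or washout, but with the remainder recovered as nauplius II, that cannot explain the difference.

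At the final count, delayed larvae could be mistaken for arrested ones. Copepodids appear at roughly four days at this temperature, so day five leaves only a modest margin. However, 85% of sibling controls have finished, the first molt shows no evident lag, and defective cuticle is the expected consequence of this drug. Delay would require most treated larvae to run a day or more late and then molt normally. A few stragglers are plausible, but wholesale recovery is unlikely.

The best explanation is therefore that the first cuticle was largely made before the drug acted, and the second molt fails through impaired chitin synthesis. Next, keep the groups until day seven or eight, accounting for every larva, and examine the arrested ones for a malformed copepodid trapped inside the old cuticle, using chitin staining or sections. Then shift the two-hour pulse to early and late nauplius II. Early exposure should still block the molt, whereas exposure after the copepodid cuticle has formed should largely spare it.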